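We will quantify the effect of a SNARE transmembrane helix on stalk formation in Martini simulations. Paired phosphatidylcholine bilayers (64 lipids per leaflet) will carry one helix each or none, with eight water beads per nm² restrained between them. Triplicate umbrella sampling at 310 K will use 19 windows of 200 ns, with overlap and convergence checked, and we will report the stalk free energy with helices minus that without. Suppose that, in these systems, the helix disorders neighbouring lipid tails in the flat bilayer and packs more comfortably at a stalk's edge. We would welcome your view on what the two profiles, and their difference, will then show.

The natural expectation is that the helix makes the stalk cheaper. Both profiles should rise as lipids begin to bridge the gap, but the helix profile should fall increasingly below the control as the connection forms. A helix that disturbs the flat bilayer and fits better at the stalk's edge relieves packing strain when the stalk appears. Any barrier should also drop, to the extent that this relief is already available at the transition state.

The chosen hydration could undermine that reading, because stalk cost rises steeply with the gap between bilayers. To create or reverse the difference, though, the gap would have to differ appreciably between systems. Here both hold eight beads per nm², a water layer roughly 1 nm thick, and the restraint keeps it there. The bridging cost is therefore largely shared, while the packing benefit belongs only to the helix system. Another hydration could change the size of the effect, so quote it for this value.

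The expectation holds: the stalk free energy with helices minus that without will be negative.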